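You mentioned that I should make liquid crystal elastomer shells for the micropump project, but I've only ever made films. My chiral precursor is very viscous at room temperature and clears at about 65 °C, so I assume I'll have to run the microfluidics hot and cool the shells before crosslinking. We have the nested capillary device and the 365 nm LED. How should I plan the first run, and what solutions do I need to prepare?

I'd make the first run at room temperature, thinning the precursor with dichloromethane and removing it before curing. Running hot works, but any cold spot can block the device. I'm assuming your precursor is a photocurable acrylate.

1. Prepare about 200 mL of 10 wt% PVA (87 to 89% hydrolysed, low molecular weight) for the inner phase, outer phase and collection bath. Dissolve at 85 °C, cool and filter at 5 µm. Using one stock balances osmotic pressure and gives planar anchoring on both surfaces.
2. For the middle phase, start with equal weights of precursor and dichloromethane, diluting until it flows easily. Keep your film photoinitiator, typically 1 to 2 wt% of the precursor. Use a foil-wrapped glass syringe, PTFE tubing and fume extraction, and check that the device's glue tolerates the solvent.
3. Start the outer flow near 5 mL/h, then the middle and inner near 0.5 mL/h each. Aim for shells around 300 to 500 µm across, remembering that the walls thin as solvent leaves.
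4. Collect into a shallow, loosely covered dish and leave it dark in the hood. Allow a day or more for evaporation and alignment, until the texture between crossed polarisers stops changing. If it stays disordered, anneal the solvent-free shells in a sealed vial at 50 to 55 °C.
5. Cure a small portion under nitrogen, starting from your film dose or about 10 mW/cm² for five to ten minutes. Swirl gently for even exposure and stay well below clearing.
6. Rinse, puncture a few with a fine capillary, and cycle the temperature, in glycerol if you need to approach 100 °C. The hole matters because a sealed core can't change volume. Look for liquid leaving and returning.

Go hot if solvent makes a component crystallise or spoils the alignment. Hold the syringes, lines and device near 55 °C, still cholesteric, and let the shells align before curing. With this PVA grade, uncured shells can burst within seconds of cooling back from the isotropic phase.

If the precursor only flows above clearing, run at 75 to 80 °C with 5 wt% PVA that is at least 98% hydrolysed (dissolved at 90 to 95 °C) in all the aqueous phases. Survival may vary with the mixture, so cool a few under the microscope first, and expect slow alignment because the helices form in random directions.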